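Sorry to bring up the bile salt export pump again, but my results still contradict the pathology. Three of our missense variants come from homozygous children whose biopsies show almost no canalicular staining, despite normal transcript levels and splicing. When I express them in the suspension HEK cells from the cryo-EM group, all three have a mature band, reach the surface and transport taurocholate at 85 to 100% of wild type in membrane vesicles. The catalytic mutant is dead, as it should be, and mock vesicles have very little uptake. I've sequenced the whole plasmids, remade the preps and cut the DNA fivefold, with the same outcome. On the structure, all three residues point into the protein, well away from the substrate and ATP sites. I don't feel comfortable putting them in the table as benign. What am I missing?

My best bet is that your cells are rescuing a folding defect, which would fit the buried residues and biopsies. Production lines can make a defective variant look normal, possibly by folding it better, and your catalytic mutant wouldn't reveal that. Whether this happens with BSEP needs checking, so test both the host and the culture conditions.

1. Try modest expression in polarized HepG2 or WIF-B9 cells and score canalicular localization, since the defect may require hepatocyte quality control or polarity. Include wild type and E297G or D482G as a misfolding control in each host. Cells that make that control look normal can't support a normal call.

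2. Ask the cryo-EM group about a shift to about 30 °C and additives such as butyrate, valproate, DMSO or a commercial enhancer. Cooling helps unstable proteins fold, and additives can boost expression or folding even with less DNA. Repeat at 37 °C without additives, alongside the current protocol. Compare mature fraction and surface levels. A normal result still needs confirming in liver cells.

3. The variants may also have shortened lifetimes masked by continuous synthesis. Follow surface-biotinylated protein over about 24 hours. Also calculate transport per total membrane protein, since normalizing to BSEP hides reduced abundance.

If all of that looks normal, confirm in a second non-production line and revisit the patients' sequencing for a linked variant or another cholestasis gene.

You're right not to call them benign. Report "near wild-type transport in HEK cells under these conditions, discordant with biopsy." If changing the host or conditions exposes the defect, these variants could be good candidates for chaperone treatment.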